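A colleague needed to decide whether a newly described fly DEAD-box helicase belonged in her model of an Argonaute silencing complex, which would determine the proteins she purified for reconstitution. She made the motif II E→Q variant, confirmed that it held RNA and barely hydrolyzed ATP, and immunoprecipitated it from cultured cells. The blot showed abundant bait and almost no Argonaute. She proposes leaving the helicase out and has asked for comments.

What a helicase brings down depends on its conformation and nucleotide state. E→Q traps Vasa's partners, but elsewhere it can weaken protein binding while retaining RNA, so this blot cannot justify exclusion.

Repeat with wild type, lysing and washing in 1 mM EDTA without magnesium or ATP to block hydrolysis. This is unproven for most helicases, so include magnesium alone and magnesium with ATP or AMP-PNP, since nucleotide may secure or displace Argonaute. Compare Argonaute per recovered bait against a negative control before settling the purification list.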